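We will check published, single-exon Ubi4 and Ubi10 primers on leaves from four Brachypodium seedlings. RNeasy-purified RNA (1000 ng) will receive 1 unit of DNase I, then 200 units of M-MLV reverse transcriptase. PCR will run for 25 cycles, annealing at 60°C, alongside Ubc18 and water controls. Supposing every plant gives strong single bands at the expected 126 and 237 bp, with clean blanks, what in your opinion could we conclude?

My first question is whether genomic DNA could make these bands, since single-exon primers give the same product from DNA and cDNA, and water blanks cannot distinguish them.

Roughly, if the RNA carries 10 to 50 ng of DNA, that is 30,000 to 170,000 copies of this small genome. One unit of DNase digests about a microgram, so it is in ample excess. With 1% surviving and a tenth of the reaction entering PCR, I get about 30 to 170 copies. Twenty-five perfect cycles multiply these about 30-million-fold, yielding around a nanogram at best and realistically much less. A strong band needs tens of nanograms. Abundant ubiquitin transcripts should supply roughly 100,000 to a million cDNA copies, easily enough. The DNase would have to fail almost completely for genomic DNA even to approach a strong band.

That much cDNA could, however, bring PCR near its plateau, so equally bright bands could hide severalfold differences.

I would conclude that both primer pairs work, giving single products of the expected sizes, and that Ubi4 and Ubi10 are expressed in all four plants' leaves. A no-reverse-transcriptase reaction would confirm this and should be essentially blank. Establishing stable reference expression would require qPCR.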